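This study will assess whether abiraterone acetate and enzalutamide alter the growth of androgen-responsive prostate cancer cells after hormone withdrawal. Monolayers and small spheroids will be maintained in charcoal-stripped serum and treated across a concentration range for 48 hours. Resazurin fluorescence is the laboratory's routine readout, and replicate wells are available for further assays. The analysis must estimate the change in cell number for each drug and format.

DNA content will be the primary endpoint, with resazurin and ATP measured as secondary endpoints in matched wells at all concentrations. In monolayers, we anticipate a dose-related gain in fluorescence with stable or slightly reduced DNA and ATP. Both drugs appear to increase dye reduction per cell, so fluorescence alone could falsely indicate proliferation.

Readings will be taken within the linear range, corrected for blanks and normalised to stripped-serum vehicle. Complete-serum vehicle will show the effect of withdrawal itself. Cell-free drug wells will test only for direct interference, and a clean result will not count as validation.

For each drug, dose and format, we will compute R as normalised fluorescence divided by normalised DNA. Values consistently exceeding one across independent experiments will be reported as elevated reducing activity per unit DNA. A conclusion of growth will require higher DNA or counts, and a conclusion of death will require a dedicated assay.

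Supporting evidence is limited to one laboratory and does not show the rise in small spheroids. A pilot will therefore estimate the bias separately in each format.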